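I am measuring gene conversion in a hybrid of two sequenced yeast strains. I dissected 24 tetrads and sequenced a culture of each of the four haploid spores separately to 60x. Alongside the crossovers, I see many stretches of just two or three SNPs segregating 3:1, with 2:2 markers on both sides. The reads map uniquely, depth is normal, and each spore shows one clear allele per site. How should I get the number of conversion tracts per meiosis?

You can include those short stretches and score the tetrads in the standard way. Runs of two or three SNPs are suspect when they are homozygous calls in a diploid, where overlooking one allele mimics a conversion. That setting warrants a starting minimum of ten SNPs and a check against spores. Your genotypes already come from all four haploid spores, each with one unambiguous allele, so that minimum would only discard real meiotic events.

1. Keep markers that distinguish the parents and are confidently called in all four members of a tetrad.
2. Join consecutive 3:1 markers favoring the same parent on the same chromatid into a tract.
3. Use the flanking 2:2 markers to classify each tract as crossover-associated or noncrossover.
4. Record minimum length between the outermost converted markers and maximum length between the nearest unconverted ones.
5. Divide the total in each class by 24, and report the variation among tetrads.

Describe the result as detectable tracts per meiosis, because conversions that fall entirely between markers leave no trace.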